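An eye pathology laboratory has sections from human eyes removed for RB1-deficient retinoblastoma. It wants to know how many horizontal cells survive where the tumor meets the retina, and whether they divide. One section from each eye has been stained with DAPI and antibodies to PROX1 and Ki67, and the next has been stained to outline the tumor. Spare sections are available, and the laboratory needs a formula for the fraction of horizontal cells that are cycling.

PROX1 can label both horizontal cells and the proliferating cone precursors of human retinoblastoma. Suppose a section holds N horizontal cells with cycling fraction p, and C PROX1-positive cone-like cells with cycling fraction q. The stain counts N + C cells, so:

Apparent cycling fraction = (Np + Cq)/(N + C) = (1 − c)p + cq, where contamination c = C/(N + C).

Even when no neuron divides, the result is cq, and the count can rise while N falls. Recovering p requires identifying the cone-like cells individually. The neighboring section cannot do that, and a second horizontal marker may label them too.

Therefore, stain DAPI, PROX1, Ki67 and a cone marker together. Try RXRγ or CRX, confirming that it labels tumor and spares control horizontal cells. Score each nucleus through a z-stack. Cells positive for both PROX1 and the cone marker give C. PROX1-positive, cone-negative cells estimate N, and their Ki67-positive fraction estimates p. Check any that cycle with a VSX2 panel, since progenitors can also express PROX1.

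This correction has not been benchmarked, so measure c locally and compare with single-cell RNA sequencing where possible.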